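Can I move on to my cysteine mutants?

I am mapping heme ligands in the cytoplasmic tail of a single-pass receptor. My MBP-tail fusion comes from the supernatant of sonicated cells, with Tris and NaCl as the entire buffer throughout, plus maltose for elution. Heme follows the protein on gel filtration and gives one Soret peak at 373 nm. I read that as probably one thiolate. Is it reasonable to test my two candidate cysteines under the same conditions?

Yes, purify the mutants alongside wild type in your present buffer. A lone peak calls for a second purification condition when a membrane fragment has been extracted with detergent, which can remove a ligand while leaving heme attached. Your soluble tail never encountered detergent, so that concern does not apply.

One thiolate is a sensible working assignment, and coelution argues against free hemin. Look for altered band shapes, since mutants may keep their heme. Bands near 360 and 421 nm after adding imidazole would support cysteine ligation, which electron paramagnetic resonance can confirm.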